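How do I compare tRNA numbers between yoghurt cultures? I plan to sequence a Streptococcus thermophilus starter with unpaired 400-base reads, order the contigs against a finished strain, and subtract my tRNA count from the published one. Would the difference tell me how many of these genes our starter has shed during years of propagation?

Subtraction alone won't tell you. Comparable E. coli K-12 drafts made with Newbler and SynMap lack about half their tRNA genes, even at 50-fold coverage. Nearly all belong to tRNA clusters and rRNA operons at contig breaks, repeats the reads probably cannot cross. Measure your own shortfall by running one predictor, identically configured, on the finished strain, all your contigs and the ordered sequence. Align them and compare locus by locus, then search the raw reads for anything missing. Treat genes missing at breaks as unresolved, and leave them off your list of losses.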